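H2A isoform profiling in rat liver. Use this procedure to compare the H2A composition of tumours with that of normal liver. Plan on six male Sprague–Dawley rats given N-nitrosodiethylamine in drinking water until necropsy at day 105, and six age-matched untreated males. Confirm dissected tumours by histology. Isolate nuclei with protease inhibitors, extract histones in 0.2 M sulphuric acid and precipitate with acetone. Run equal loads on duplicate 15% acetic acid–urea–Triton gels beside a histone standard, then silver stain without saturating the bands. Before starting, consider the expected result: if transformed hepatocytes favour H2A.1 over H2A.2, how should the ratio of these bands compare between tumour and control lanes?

Dosing continues until necropsy, so tumour samples also differ from controls in current carcinogen exposure. For a passing drug response to explain the bands, however, it would have to replace a substantial share of chromatin H2A. Bulk core histones turn over slowly in liver and are laid down mainly during replication. The extract from a histologically confirmed tumour therefore chiefly reflects what its cells deposited over weeks of growth, and recent dosing should contribute little.

Expect a higher H2A.1:H2A.2 ratio in tumour lanes than in control lanes, with H2A.1 relatively stronger and H2A.2 weaker. Calculate the ratio within each lane, average the duplicate gels, and compare the six animals per group.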